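When a specimen has colour or fluorescence of its own, an optical reading mixes this with the quantity sought.

Bacteria grown in brown wood hydrolysate provide one example. They can lighten the liquid, probably by degrading its components, while their own numbers make it cloudier. Optical density combines both changes, so a growing culture may appear dormant beside an uninoculated blank.

Gels of silk and tissue matrix provide another. Their crosslinking is followed by rising fluorescence, but the crosslinking reagents also dim the matrix's native glow, possibly by oxidation, and the reaction reads low. In both cases, two contributions are mistaken for one.

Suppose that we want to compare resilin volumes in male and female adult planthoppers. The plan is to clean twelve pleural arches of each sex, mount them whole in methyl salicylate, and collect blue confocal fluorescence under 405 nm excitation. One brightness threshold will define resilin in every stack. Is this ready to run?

Here too, an unseparated signal is given a single owner, so anything else contributing will shift the estimate. Chitinous cuticle corresponds to the liquid or matrix, since it also shines blue at 405 nm. Those backgrounds fade and conceal a rise, whereas this one adds voxels and tends to inflate the volume. A sex difference in cuticle could pass for one in resilin.

The plan needs changing. Autofluorescence separates these materials inadequately, and their boundary varies in space, so following a blank over time will not help. Before mounting, stain overnight with 0.01 mg/ml Acridine Orange in PBS containing 1% Triton X-100, and confirm on one arch that the stain survives clearing. Segment resilin from the dye channel (488 nm excitation, 520–580 nm emission). Then assign the remaining blue material (405 nm excitation, 410–465 nm emission) to cuticle.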